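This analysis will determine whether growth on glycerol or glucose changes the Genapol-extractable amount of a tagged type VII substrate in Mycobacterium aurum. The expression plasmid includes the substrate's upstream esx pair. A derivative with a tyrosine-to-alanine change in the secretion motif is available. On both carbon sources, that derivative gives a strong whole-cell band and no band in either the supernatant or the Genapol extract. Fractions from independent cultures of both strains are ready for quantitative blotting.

A motif mutant misleads when it stops release into the medium but remains extractable with detergent. Subtracting its band would then erase the signal of interest, and deleting the associated esx pair would be the preferred control. Here the mutant is produced and is already absent from the extract under both growth conditions. It will therefore serve as the export-negative control, and no new construct is needed.

We will load equal cell equivalents of whole cells, supernatant, extract and extracted pellet, and measure bands within the linear range of detection. As usual, a cytoplasmic marker will monitor lysis, and an endogenous surface protein will confirm that each extraction worked.

For each culture, we will subtract the matched motif mutant's extract signal from the wild-type extract signal. We will report the glycerol-to-glucose ratio of these corrected values with a confidence interval, treating independent cultures as replicates. Whole-cell levels will be shown alongside to reveal any change in production. The outcome will be described as detergent-extractable protein, since antibody accessibility is not being measured.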